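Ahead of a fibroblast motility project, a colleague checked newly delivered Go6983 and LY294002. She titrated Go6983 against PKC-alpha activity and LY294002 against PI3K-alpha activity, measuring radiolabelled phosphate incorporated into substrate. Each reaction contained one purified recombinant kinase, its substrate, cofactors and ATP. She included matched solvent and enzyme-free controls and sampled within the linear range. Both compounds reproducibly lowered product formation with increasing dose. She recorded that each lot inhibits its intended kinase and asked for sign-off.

Her conclusion is sound and can be signed off.

These two compounds become hard to interpret when they block a response in living cells and that block is used to assign kinases. Both reportedly affect L-type calcium channels, so cells with functional channels can appear to need PKC and PI3K through a single shared action. That setting calls for unrelated inhibitors, activators and direct channel blockers.

Here, each reaction held one purified kinase, and the readout was its own product. There was no channel or cellular response through which the signal could fall. Adding nifedipine or diltiazem would answer nothing about these lots.

She should finish in the normal way. Subtract the enzyme-free background, divide by the background-corrected solvent control, and fit activity against log concentration to estimate each IC50. Record the lot number and ATP concentration with the fit, because both inhibitors compete with ATP and their apparent potency depends on it.

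The stocks can then be released. Whether fibroblast movement requires either kinase is a separate question for the cell experiments.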